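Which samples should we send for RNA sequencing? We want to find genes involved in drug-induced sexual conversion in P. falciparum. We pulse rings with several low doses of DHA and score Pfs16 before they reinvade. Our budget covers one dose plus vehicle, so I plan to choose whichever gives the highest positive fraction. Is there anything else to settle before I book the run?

Pick a dose only once gametocyte morphology or an independent reporter confirms that it increases conversion. In DHA-exposed rings, same-cycle Pfs16 can go up while gametocyte numbers stay flat, so you might end up sequencing a drug response with no extra conversion behind it.

This hasn't been widely tested, so check your line. Block multiplication with N-acetylglucosamine after washing, count obvious D-shaped or elongated cells on day-4 smears, and compare 100 × gametocytaemia / day-1 parasitaemia against vehicle. Inspect gametocytaemia itself too. If nothing but Pfs16 rises, you have no confirmed inducing dose yet.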